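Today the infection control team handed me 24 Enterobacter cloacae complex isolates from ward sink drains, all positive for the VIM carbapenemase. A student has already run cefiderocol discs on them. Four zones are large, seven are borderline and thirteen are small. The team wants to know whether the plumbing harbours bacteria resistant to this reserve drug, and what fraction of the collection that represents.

I can't call those thirteen resistant yet. These are Enterobacterales with a metallo-β-lactamase, a group in which cefiderocol discs can show false resistance even below the area of technical uncertainty. VIM-producing Pseudomonas largely escapes the problem, but sharing its enzyme is no reassurance. Rechecking just the borderline seven could invent a reservoir.

Twenty need confirmation, so I may as well run microdilution on all 24. I'll use iron-depleted, cation-adjusted Mueller-Hinton broth, since uptake of the drug depends on iron availability, with 5 × 10⁵ CFU/mL and 18 ± 2 hours in air at 35 ± 1°C. My endpoint is the first well with only faint haze or a button under 1 mm. After checking the current breakpoint, I'll divide the number above 2 mg/L by 24.

The evidence comes mainly from clinical NDM Klebsiella, so I don't know how large the error will be here. I'll tabulate MIC categories above, within and below the uncertain range, and send a few discordant isolates to a reference laboratory, since broth tests can err too.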